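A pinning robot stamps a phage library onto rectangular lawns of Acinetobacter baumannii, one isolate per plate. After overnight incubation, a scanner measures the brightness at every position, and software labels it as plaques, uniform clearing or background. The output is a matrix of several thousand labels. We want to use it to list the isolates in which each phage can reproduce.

Brightness reports killing on agar, which can occur without progeny and can miss reproduction in broth. Turbidity can miss reproduction too. We therefore need to count phage.

Add P0 = 10^4 PFU/ml to a broth culture for each plaqueless position. Without reproduction, k daily 1:100 transfers leave at most P0/100^k. Three days with two transfers leave about 1 PFU/ml, below a 5 µl spot's limit of 200 PFU/ml.

Now titre the filtrate on another strain where that phage plaques. Counts well above carryover imply reproduction, provided bacteria-only controls are blank.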